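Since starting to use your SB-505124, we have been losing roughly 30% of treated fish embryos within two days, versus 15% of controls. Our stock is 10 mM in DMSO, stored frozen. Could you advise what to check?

The likeliest explanation for the extra deaths is the dose or timing of SB-505124, on top of a background problem, as 15% control loss is somewhat high. The compound blocks Nodal signalling, so strong early exposure causes severe defects that can be lethal.

Please look at the survivors first. Fused eyes and a shortened axis indicate the expected activity, in which case lower the dose or wash out after gastrulation. If you are studying a later process, start treatment after gastrulation. Opaque or disintegrating embryos without those defects suggest general toxicity. If you use medaka, try 7.5 µM from the blastula stage (about 6 to 8 hours at 28 °C), since unlike zebrafish they can disintegrate when treated earlier.

Next, check that controls receive the same DMSO concentration. With a 10 mM stock, 50 µM brings 0.5% DMSO and 100 µM brings 1%, which can stress weaker embryos. Also look for crystals in the wells. Thaw the stock completely, vortex it and mix it into the medium before adding embryos. Frozen storage is appropriate, ideally in single-use aliquots protected from light.

To distinguish these causes, split one batch into untreated, vehicle and 3, 10, 30 and 50 µM groups at matched DMSO, with three wells of fifteen embryos each. Select normally cleaving eggs and remove dead ones daily. Losses in untreated wells point to egg quality or medium, extra losses in vehicle to DMSO, and dose-dependent losses to the compound. If deaths persist at doses giving no phenotype, prepare a fresh stock in new DMSO and send us the lot number, species, dosing stage and counts.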